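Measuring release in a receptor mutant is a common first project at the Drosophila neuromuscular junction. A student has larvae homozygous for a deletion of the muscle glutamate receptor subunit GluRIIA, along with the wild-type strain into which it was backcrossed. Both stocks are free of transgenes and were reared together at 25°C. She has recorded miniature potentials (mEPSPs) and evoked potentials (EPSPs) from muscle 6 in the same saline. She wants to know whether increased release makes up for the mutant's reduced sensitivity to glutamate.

The choice of baseline depends on what the animals carry. When a muscle Gal4 driver is present, it can lower quantal size and raise quantal content on its own, especially after warm rearing, and the driver-only genotype becomes the reference. These larvae have no transgenes and hence no driver. The matched wild type is the correct control, and the ordinary comparison applies. They also grew at 25°C, below the range of about 29°C and upward in which heat can limit compensation, so no cooler repeat is needed.

The student should proceed as follows.

1. Apply the same standards for resting potential and input resistance to both genotypes, so that damaged muscles do not distort the amplitudes.
2. Find the mean mEPSP and mean EPSP for each junction, and divide the EPSP by the mEPSP to estimate quantal content.
3. Compare mutant with wild type on all three measures. Report uncertainty, and avoid treating individual events from one junction as independent replicates.
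4. Divide the mutant's average quantal size by the wild-type average to obtain m. Do the same for quantal content to obtain q.
5. Compare q with 1/m. If quantal size were halved, for example, full compensation would require twice the quantal content and would leave the EPSP unchanged. A q between 1 and 1/m indicates partial compensation, while a q of 1 or less indicates none.

Simple division underestimates quantal content when EPSPs are large, because potentials sum nonlinearly. She should therefore state the calcium concentration and whether she applied a correction, treating both groups alike.

If the mutant shows smaller minis, higher quantal content and a nearly normal EPSP, she can conclude that release has compensated for the receptor deletion. The two groups already recorded are enough to answer her question.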